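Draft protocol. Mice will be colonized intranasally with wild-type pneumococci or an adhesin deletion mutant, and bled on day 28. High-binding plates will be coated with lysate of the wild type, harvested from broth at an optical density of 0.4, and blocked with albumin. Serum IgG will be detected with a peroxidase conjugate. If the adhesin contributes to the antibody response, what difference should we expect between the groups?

Comments. The antibodies are raised against cells living one way and measured against cells living another. Cells change their proteins with their surroundings, and an antibody whose target is scarce on the plate goes largely uncounted.

Pneumococci in the nose grow as aggregates and biofilms, whereas yours will be dividing freely in broth. This is probably why carriage sera react weakly with broth lysate. Expect modest signals and perhaps no difference, even if the adhesin matters.

Biofilm lysate from a good biofilm former gives stronger signals, and can reveal differences that broth lysate hides. Amend the draft as follows.

1. Confirm by crystal violet staining that the wild type forms good biofilms.
2. Dilute it 1:100 into Todd-Hewitt broth with 0.5% yeast extract, and leave it in a polystyrene dish for 24 hours at 37°C in 5% CO₂.
3. Wash gently twice with PBS, collect the adherent layer, and lyse it exactly as you do the broth cells.
4. Coat each lysate at 2 µg/mL, and test every serum, including naive controls, on both before accepting a null result.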